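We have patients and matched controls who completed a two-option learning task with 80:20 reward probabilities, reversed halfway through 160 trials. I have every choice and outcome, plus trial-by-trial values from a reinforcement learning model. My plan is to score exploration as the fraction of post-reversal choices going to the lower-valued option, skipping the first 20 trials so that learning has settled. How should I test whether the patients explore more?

Skipping those trials will not isolate exploration. Once values have crossed, the lower-valued option is usually the old favourite, and a habit of choosing it can persist for dozens more trials. Patients with stronger habits would score higher even if they explored no more than controls.

Fit all 160 trials with habit in the model. Give each option a trace H, starting at zero and updated by H ← H + η(c − H), where c is 1 if it was chosen and 0 otherwise. Use P(old) = logistic(βΔQ + κΔH), taking differences in value and trace as old favourite minus alternative. Estimate η, because one-trial stickiness misses slow habits. Lower β means more randomness, and higher κ means stronger habit. Cross-validate hierarchical versions in which the groups differ in β, κ or learning rates.

Also compare lower-valued choices on the pre-reversal plateau, where generally greater randomness should already show.

These steps are not a proven fix, so run them on habit-only and randomness-only differences simulated on your schedule. Claim exploration only if they tell those apart.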